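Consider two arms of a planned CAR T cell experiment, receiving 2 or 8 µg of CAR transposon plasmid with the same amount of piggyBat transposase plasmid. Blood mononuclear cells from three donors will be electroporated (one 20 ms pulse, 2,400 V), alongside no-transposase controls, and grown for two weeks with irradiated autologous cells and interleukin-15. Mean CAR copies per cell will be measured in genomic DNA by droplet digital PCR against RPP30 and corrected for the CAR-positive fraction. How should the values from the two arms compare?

Besides supplying transposons, extra DNA adds toxicity to the pulse and can change the fraction of cells transfected. Correcting for the CAR-positive fraction largely removes that effect, while greater delivery into each transfected cell is simply how the dose acts. Erasing the difference would require strong selective death of heavily loaded cells, or transposase already saturated at 2 µg. Some compression is more likely than either extreme.

The plasmid is also a PCR template whether or not it integrates. Two weeks of proliferation should dilute and degrade most of it, and the no-transposase controls indicate what remains. It would need to approach a copy per CAR-positive cell to matter much.

The irradiated cells contribute RPP30 without CAR, which could lower the ratio. However, they cannot expand and should be largely gone or outnumbered by harvest. They and interleukin-15 support outgrowth in the same way in both arms.

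The 8 µg arm should therefore show more copies per CAR-positive cell than the 2 µg arm, probably by less than fourfold, because transposase is fixed and every stably positive cell already has at least one copy. Each value is twice the CAR/RPP30 ratio divided by the positive fraction, and uncorrected control values should be near zero.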